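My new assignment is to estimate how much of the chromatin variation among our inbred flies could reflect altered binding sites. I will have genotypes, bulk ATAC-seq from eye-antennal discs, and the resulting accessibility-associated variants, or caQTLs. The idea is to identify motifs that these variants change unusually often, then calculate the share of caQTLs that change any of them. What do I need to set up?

The share depends on which motifs make my list. If I only compare caQTLs with controls over all peaks, I'll catch Grainyhead but lose dozens of motifs that, in this disc, show up within the regions typical of particular cell populations. I need both kinds of test.

First, I'll obtain a separate single-cell ATAC atlas and turn its cisTopic topics, which are groups of co-accessible regions, into sets using a binarization threshold of 0.985. From across these I'll sample 40,000 control SNPs at random, requiring no association with accessibility (FDR above 0.95).

Second, I'll flag every SNP that shifts a motif's Cluster-Buster score by more than 3, up or down. Fisher's exact test will compare the flagged proportions of caQTLs and controls, once overall and once per set. Above all, each set's test must use only its own caQTLs and its own controls. With outside controls, I could mistake a population's normal motif content for a signal. I'll correct across the full grid of motifs and sets, then collapse similar motifs into families.

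Third, I want to know whether merely subdividing the peaks lengthens the list. I'll thin to one caQTL per peak and redo both tests with a shared cutoff and control pool, keeping controls within their sets. Then I'll count families unique to the within-set tests, both for the real sets and for about 100 random reassignments of peaks. The caQTL and controls travel with each peak, and sets keep roughly their sizes and caQTL counts.

I should expect something like 40% of caQTLs to lie outside every topic, and my estimate will cover only effects visible in bulk. The extra families remain candidates until binding or perturbation experiments support them.

If the real sets clearly outperform the reassignments, I'll report the pooled share alongside an expanded share that includes those candidates. Otherwise, I'll report the pooled share alone.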